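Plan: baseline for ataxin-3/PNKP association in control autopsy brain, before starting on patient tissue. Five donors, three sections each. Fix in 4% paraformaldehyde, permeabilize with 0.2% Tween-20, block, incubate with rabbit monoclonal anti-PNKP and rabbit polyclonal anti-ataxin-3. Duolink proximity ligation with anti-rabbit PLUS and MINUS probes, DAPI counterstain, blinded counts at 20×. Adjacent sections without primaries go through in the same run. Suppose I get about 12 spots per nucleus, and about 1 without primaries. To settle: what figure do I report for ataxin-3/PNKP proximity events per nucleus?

What physically makes a spot here? A PLUS probe and a MINUS probe must sit within a few tens of nanometres of each other. Both probes recognise rabbit IgG, and both primaries are rabbit, so the probes cannot tell which protein they have reached. They can bind the same primary molecule, or neighbouring polyclonal antibodies on a single ataxin-3 molecule.

If ataxin-3 and PNKP never came near each other, I would therefore still expect plenty of nuclear spots, because this arrangement detects each protein on its own. That could easily account for all 12. Omitting the primaries measures only probe background and tissue fluorescence, so a count of 1 offers no reassurance on this point.

I also consider nonspecific primary binding and chance proximity in a crowded nucleus. Either could contribute to a properly configured assay, but they are secondary here, since even perfectly specific antibodies would give signal without any association.

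I would report no figure for ataxin-3/PNKP proximity, neither 12 nor a background-subtracted 11. Before using patient tissue, I would switch to validated primaries from different species, such as mouse anti-ataxin-3 and rabbit anti-PNKP, with matching anti-mouse and anti-rabbit probes. Alternatively, I would conjugate the PLUS and MINUS oligonucleotides directly to the separate primaries. The new baseline should include each primary alone with both probes, plus an unrelated nuclear protein of similar abundance as a negative partner. Subtracting single-primary counts from the present data would not rescue them, because the signals need not add linearly.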